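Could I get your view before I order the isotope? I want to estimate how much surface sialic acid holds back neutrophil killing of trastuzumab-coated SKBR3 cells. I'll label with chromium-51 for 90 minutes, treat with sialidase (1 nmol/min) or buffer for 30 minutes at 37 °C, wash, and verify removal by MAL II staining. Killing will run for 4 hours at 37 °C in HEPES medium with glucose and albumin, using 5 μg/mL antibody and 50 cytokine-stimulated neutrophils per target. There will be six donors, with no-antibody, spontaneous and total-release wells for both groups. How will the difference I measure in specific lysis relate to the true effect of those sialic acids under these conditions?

I first wonder whether the targets stay desialylated, since they remain alive and the enzyme is washed away. New and recycled glycoproteins will bring sialic acid back, but to erase the effect, much of it would have to return before the neutrophils act. Bulk recovery generally takes many hours to a day or more. Assuming a rough half-time of 8 to 24 hours, I get 10 to 30% recovery by the end, and about half that averaged over the assay. With 50 stimulated neutrophils per target, contact and damage should begin early, when recovery is slight.

I also consider whether stripping makes the cells leakier or more vulnerable without antibody. That should be minor, and your separate spontaneous-release and no-antibody wells would reveal it.

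I therefore expect the difference in specific lysis to be a fair estimate of the effect of the sialic acids you remove, perhaps modestly low, provided MAL II staining falls strongly and lysis stays below its ceiling. I would order the chromium and calculate each group against its own release controls. Staining spare unlabelled targets with MAL II at four hours would show how much has returned.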